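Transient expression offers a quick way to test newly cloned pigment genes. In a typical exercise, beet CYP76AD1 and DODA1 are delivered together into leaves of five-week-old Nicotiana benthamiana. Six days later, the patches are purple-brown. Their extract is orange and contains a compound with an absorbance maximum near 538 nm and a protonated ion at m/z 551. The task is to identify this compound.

The telling detail is that a glucoside has appeared although no glucosyltransferase was delivered. A host enzyme has finished the pathway, and it need not act where the beet enzyme does. The expected main betacyanin here is gomphrenin I, with glucose at position 6 of betanidin, rather than betanin, with glucose at position 5. A flavonol glucosyltransferase may be responsible, since such enzymes can overlap in specificity with those acting on betanidin.

These isomers have identical masses and nearly identical visible spectra, so identify the product by retention time. Obtain both as standards and establish that they separate on a C18 column, beginning with a 20-minute gradient of 2–22% acetonitrile in 0.1% aqueous formic acid. Inject the extract alone, then mixed with each standard in turn. The correct standard raises the peak without dividing it. Leaves also expressing a 5-O-glucosyltransferase provide a betanin control.

An orange extract does not exclude gomphrenin I, because yellow betaxanthins may accompany it. The expectation rests on narrow evidence, however, and needs this check in your own material.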